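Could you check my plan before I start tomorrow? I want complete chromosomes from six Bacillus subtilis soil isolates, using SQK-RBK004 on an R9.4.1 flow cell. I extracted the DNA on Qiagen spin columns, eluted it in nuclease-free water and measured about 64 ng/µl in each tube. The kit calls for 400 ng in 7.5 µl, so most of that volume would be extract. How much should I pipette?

Whatever liquid the DNA is dissolved in goes into the transposase reaction with it. That matters for Qiagen EZ1 elution buffer, which reportedly inhibits rapid library preparation above 2 µl per reaction. Your DNA is in water, so that limit does not apply and extract can fill the whole 7.5 µl if needed.

Use the ordinary calculation. Dividing 400 ng by 64 ng/µl gives 6.25 µl of extract, to which you add 1.25 µl of nuclease-free water. Then barcode as the protocol describes. You have no reason to reduce the input or add a cleanup.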